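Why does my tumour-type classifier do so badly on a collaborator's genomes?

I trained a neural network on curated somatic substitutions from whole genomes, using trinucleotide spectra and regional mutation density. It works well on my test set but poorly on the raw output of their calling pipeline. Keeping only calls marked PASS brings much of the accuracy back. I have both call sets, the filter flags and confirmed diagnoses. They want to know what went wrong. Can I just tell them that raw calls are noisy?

That reply would suggest that the damage is spread over all sorts of errors, when most of it may come from one. Removing a single systematic artefact can close about four-fifths of the gap, even with every other failed call left in.

The likely reason is that scattered errors leave a tumour's pattern recognisable, whereas an error that recurs in one sequence context pushes sample after sample in the same direction. It crowds out real mutations when inputs are normalised or subsampled. Its calls also have positions, so it can distort both of your feature sets. Look for such an artefact before you answer.

1. Freeze the model and score the same tumours on unfiltered and filtered calls. Average several runs if the model subsamples mutations.
2. Build 96-class trinucleotide spectra for failed calls, passing calls and training data, matched by tumour type. Rank the classes by their excess. Suspect any that are inflated across unrelated cancers.
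3. Examine the wider sequence around the leading classes, especially for single-base repeats such as guanine runs.
4. Remove each candidate by itself, using flags or repeat context to spare real mutations, and rescore. The share recovered is (accuracy after removal − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy).
5. Confirm the best candidate in held-out tumours, and compare it with removing equally many failed calls from other classes. If nothing stands out, try cumulative removal.

The evidence for four-fifths is narrow, so report your own share. It may not apply to exomes, other platforms or errors spanning many classes, such as germline contamination.

Keep full filtering for real predictions, since targeted removal recovers only part of the loss. A different architecture may well suffer too. Investigate any shortfall left after filtering separately, as it could reflect the callers or the cohort's biology.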